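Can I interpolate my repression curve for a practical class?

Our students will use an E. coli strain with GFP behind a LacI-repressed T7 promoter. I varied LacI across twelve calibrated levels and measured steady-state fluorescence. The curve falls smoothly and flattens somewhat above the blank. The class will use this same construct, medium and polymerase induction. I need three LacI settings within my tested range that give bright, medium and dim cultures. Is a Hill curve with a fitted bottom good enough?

Yes, fit the Hill curve with a constant bottom and read your settings from it. Use

G = floor + (top − floor)/[1 + (R/K)^n],

where R is your calibrated LacI level, K is the midpoint and n is the steepness. Fit on a log scale so that the dim cultures count, and inspect the residuals. For each target fluorescence between the plateaus, calculate

R = K[(top − G)/(G − floor)]^(1/n).

A constant bottom causes trouble when someone carries it over to another T7 core or polymerase level. The leak remaining at saturating repressor grows in proportion to polymerase level divided by the core's activation constant. Predictions for a stronger core or more polymerase then need an explicit term for that dependence.

Your class is using the construct and polymerase induction that you calibrated. That ratio therefore stays fixed, and your fitted bottom already includes whatever leak it produces. Separating leak from background would leave all three settings unchanged. Pick well-spaced targets, keep the dim one a little above the plateau, and run the three cultures once before the class.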